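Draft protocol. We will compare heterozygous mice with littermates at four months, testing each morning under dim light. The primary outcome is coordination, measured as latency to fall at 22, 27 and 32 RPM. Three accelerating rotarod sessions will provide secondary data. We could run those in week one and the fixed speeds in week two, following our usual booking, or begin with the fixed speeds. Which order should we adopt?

Comments. Under the first order, the key measurement is made on subjects already exposed to the stress that it relies on. Responses often wane as exposure accumulates. Female fruit flies held in cold, short days largely stop making yolk by three weeks, yet later resume in the same cold, probably because the arrest loosens.

The rod could similarly lose its power to trouble your heterozygotes, in this case probably through learning, and give you a false negative. Support comes from only one line, but brief accelerating experience may conceal a deficit even at your top speed, however evenly it is given. Take the second order.

1. Confirm that no mouse has been on a rod.
2. Run the fixed speeds first, and examine each trial and sex separately.
3. Reserve naive littermates for any later age.
4. Report previously tested mice separately, noting that a null in them leaves a compensated deficit possible.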